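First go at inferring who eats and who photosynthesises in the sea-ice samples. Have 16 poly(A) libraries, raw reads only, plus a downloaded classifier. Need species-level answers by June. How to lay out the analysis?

Start by taking two contrasting libraries all the way through, to learn early whether your bins can support species calls. First read the classifier's requirements and reproduce its example, since the Pfam version and normalisation must match its training data.

Trim with fastp, remove rRNA with SortMeRNA, and assemble with rnaSPAdes or Trinity, by sample or habitat. Pool the contigs, cluster at about 99% identity, predict proteins with TransDecoder and quantify with Salmon. Annotate with HMMER against Pfam, and assign taxonomy by last common ancestor against two databases separately, such as EukProt and MarFERReT, with identical settings and including polar references. Reference gaps look like unexpressed genes, so database choice can reverse a call. Record all versions.

Sum expression by Pfam for each species, sample and database, normalising within that bin if the model expects it. Apply its completeness cutoff, leave failing bins uncalled, and mark conflicting calls as unresolved. Many ice taxa lack close references, so expect some answers at genus level.

Use diatoms such as Fragilariopsis as phototrophic controls and heterotrophs such as Cryothecomonas as the opposite check. Check even agreed calls against each bin's photosynthesis and feeding gene expression plus published biology, since the databases share sources and can both mislead. If the controls fail, fall back on that evidence alone. Be cautious with dinoflagellates, ciliates and dark-season samples, where the model may transfer poorly.

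Allow roughly two weeks for the pilot, six for the full run and a month for checking. The calls will be predictions, so support the important ones with microscopy on any preserved material.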